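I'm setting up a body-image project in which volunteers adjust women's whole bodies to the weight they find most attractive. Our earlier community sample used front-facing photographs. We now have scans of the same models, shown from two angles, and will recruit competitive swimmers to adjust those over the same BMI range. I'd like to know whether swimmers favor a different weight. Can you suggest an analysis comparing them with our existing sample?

As planned, any group difference could come from the display. With young men's faces, two-view 3D models tend to be set about one and a half BMI units heavier than frontal photographs, while swapping comparable raters changes little. Using the same models does not remove that gap. The evidence is narrow and the cause unknown, so you cannot assume its size or direction for women's bodies. Measure it afresh.

Have swimmers and a new community sample each adjust both photographs and scans, in randomized blocks with identical starting weights and ranges. Subtract each person's mean photograph setting from their mean scan setting, then average those differences and calculate a confidence interval. That gives your format offset.

Answer the swimming question by comparing groups within each format, and test the group-by-format interaction. Also test each format against the starting BMI before pooling, because an apparent thin ideal might belong to only one display. If another community sample is unaffordable, give the swimmers the original photographic task and make your comparison with that.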